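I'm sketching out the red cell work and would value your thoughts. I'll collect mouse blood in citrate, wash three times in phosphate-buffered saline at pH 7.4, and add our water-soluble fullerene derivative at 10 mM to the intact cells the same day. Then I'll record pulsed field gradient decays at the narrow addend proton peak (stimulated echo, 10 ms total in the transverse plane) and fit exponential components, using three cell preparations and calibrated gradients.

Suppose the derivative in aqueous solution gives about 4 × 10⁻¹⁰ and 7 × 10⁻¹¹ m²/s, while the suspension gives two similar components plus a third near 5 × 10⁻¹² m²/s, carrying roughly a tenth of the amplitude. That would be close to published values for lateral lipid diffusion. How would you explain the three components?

Let's start with the solution values. Stokes–Einstein gives rough diameters of 1 nm and 7 nm at room temperature, consistent with single molecules and clusters.

The method works most simply in uniform liquids, where a peak belongs to one solute and motion is unbounded. We should check both assumptions in cells. Could membrane lipids supply the slow signal? Their protons in intact membranes mostly lose coherence within roughly a millisecond, so 10 ms removes nearly all of it. Mobile headgroups and haemoglobin may leave some background, but they would need to supply a tenth of the signal at a narrow peak from a 10 mM compound. That seems unlikely, and cells without derivative would check it easily.

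Could we instead be seeing derivative confined in the cytoplasm? Confinement can give a similarly low apparent coefficient at diffusion times of a few tenths of a second. However, it requires substantial entry of a bulky, water-soluble compound into cells that lack endocytosis, making membrane association the more economical explanation. We can distinguish them by shortening the diffusion time: a trapped pool's apparent coefficient would rise steeply, whereas lateral diffusion would change little.

We would assign the two faster components to free molecules and clusters in the medium, and the third most probably to derivative bound in or on the membrane and moving with its lipids. The tenth is a share of the surviving signal, so we would need relaxation and exchange corrections before calling it the bound fraction.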